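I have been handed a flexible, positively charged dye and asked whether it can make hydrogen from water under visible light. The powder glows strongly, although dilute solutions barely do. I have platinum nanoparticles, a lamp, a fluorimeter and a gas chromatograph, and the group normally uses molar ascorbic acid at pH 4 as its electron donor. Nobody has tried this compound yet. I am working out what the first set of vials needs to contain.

First I must titrate sodium iodide into the dye in the actual donor solution, until fluorescence quantum yield plateaus and microscopy shows particles. I cannot trust ionic strength to assemble it, because excess ascorbate can dissolve such dyes and switch off their photocatalysis. Charge-diffuse iodide pairs with the headgroups and still lets platinum make hydrogen. I will try around 25 mM, beside a vial given water instead. I will also aggregate quickly, without annealing, which could cost roughly tenfold in activity. Those figures come from one dye family, so I will check them on mine.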